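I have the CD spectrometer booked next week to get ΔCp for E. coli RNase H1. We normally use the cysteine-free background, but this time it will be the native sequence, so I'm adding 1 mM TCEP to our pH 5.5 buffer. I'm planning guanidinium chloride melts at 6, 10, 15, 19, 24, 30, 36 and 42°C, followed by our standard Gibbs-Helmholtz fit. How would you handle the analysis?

Returning to the native sequence restores C63, and two of your melts are below 15°C. With that cysteine present, apparent ΔG plateaus in the cold even in TCEP, unlike in your usual background. Fitting those points flattens the stability curve and drags ΔCp down.

Run all eight temperatures, replicating the coldest two, but fit 15°C to 42°C. This is a working convention whose accuracy relative to a full fit remains unmeasured. Show the 6°C and 10°C results separately, and say how much adding them changes ΔCp.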